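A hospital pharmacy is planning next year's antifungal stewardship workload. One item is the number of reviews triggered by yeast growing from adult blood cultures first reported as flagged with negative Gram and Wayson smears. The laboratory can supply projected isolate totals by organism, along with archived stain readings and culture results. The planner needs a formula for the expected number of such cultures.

Suppose group i supplies Nᵢ isolates. Gram misses a fraction aᵢ, and Wayson misses a fraction bᵢ of that remainder. Thus Nᵢaᵢbᵢ isolates go unseen. Estimate both fractions for each group from the original readings, then sum this product over yeasts.

Substituting pooled fractions would underbudget, because easily seen bacteria dominate those averages. For yeasts, ab is so much larger that they can supply around half of all unseen isolates, predominantly Candida albicans, despite their modest N. That proportion is not widely established, so check it against the archive before allocating hours.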